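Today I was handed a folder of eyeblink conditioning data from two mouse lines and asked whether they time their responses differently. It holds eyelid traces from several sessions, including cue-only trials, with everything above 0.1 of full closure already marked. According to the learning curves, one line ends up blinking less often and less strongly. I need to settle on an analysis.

What am I averaging if I take every marked trial? Some will be little random fidgets, proportionally more in the weaker line, so I could manufacture an onset or peak deficit.

I'll plot amplitude against latency first, to see whether small events land everywhere and whether the lines overlap in size. If they overlap, my main fit for each measure will be `latency ~ line + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, with trial amplitudes as measured. I'll show the plain fit beside it, in case size and timing really changed together.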